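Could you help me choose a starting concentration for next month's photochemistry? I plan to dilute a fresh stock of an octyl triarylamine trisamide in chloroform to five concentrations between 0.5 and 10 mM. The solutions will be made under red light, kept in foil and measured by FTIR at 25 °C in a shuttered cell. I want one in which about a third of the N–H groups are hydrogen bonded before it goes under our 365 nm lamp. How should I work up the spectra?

The usual calculation counts all lost free N–H absorbance as bonding, so it gives only an upper bound once light has oxidised the amide. Your solutions, however, stay protected throughout measurement, and only their starting state matters. The ordinary estimate applies.

Integrate the free band near 3433 cm⁻¹ to obtain A. Get A₀ from a solution dilute enough to be fully dissociated, scaled to each sample's concentration and path length. Calculate α = 1 − A/A₀, and start your photochemistry at the concentration whose α is closest to 0.33.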